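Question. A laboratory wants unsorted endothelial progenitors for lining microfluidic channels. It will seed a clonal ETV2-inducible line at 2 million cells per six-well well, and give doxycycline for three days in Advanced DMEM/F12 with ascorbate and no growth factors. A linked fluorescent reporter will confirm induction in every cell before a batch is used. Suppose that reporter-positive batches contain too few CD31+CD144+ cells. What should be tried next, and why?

Model answer. Weak delivery of doxycycline is the obvious suspect, but the reporter would show that the cassette is on throughout.

What remains unexamined is the background in which the factor acts. Media described as basal can carry biologically active additives, and these can influence whether a cell obeys an instruction to change fate. Strengthening the instruction leaves that influence in place.

Advanced DMEM/F12 contains insulin, which reduces purity in ETV2-only induction, and roughly 70% of cells fail to become double-positive in this medium. Insulin is an incomplete explanation, since mTeSR also contains it and performs better. Richer media may allow unconverted cells to survive, but this is unproven. Recloning or adding a sorting step would spend weeks on an avoidable problem.

The next attempt should use plain DMEM/F12 with 1 µg/mL doxycycline and no insulin from any source, including ITS and standard B-27. The cells should be nearly confluent 24 hours after seeding, then rinsed and fed this medium daily for 72 hours. Purity should exceed 95%. Since numbers fall during induction, the laboratory should keep its dense seeding and plate extra wells to fill the channels.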